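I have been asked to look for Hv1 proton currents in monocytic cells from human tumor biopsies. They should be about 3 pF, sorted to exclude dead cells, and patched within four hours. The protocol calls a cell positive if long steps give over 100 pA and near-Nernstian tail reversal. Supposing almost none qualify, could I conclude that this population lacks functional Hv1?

Dead cells would be everyone's first explanation, but the sort removes those.

What bothers me is that candidates get dismissed on a stand-in measure before anything else is tried. Whatever is real but unimpressive then disappears. Root DNA with terrible purity ratios can amplify perfectly well, which nobody discovers if the ratios decide what gets tested.

My stand-ins are amplitude and reversal, so I could mistake a little Hv1 for none. The corresponding mouse suppressor cells often give less than 100 pA, with tails too leak-ridden for reliable reversal, and seem to suffer under long steps. For human cells that remains a suspicion, but it prevents the negative conclusion.

I'll test cells that would fail, using two-second ramps from −60 to +150 mV. I'll subtract each sweep's leak, extrapolated from −60 to −30 mV, and read near +145 mV. If Hv1 is there, the remaining current should diminish in acidic bath, recover on return, and then be inhibited by the reference blocker ClGBI at 200 µM.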